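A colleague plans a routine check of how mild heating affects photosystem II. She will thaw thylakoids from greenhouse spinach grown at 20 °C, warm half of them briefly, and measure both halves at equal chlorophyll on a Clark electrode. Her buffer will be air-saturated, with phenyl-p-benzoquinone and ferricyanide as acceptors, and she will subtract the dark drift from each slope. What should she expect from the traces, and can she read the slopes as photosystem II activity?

She should expect oxygen to rise in the light, and to rise more slowly if heating has damaged photosystem II. Such readings become misleading with freeze-thawed conifer thylakoids, which can consume oxygen in the light despite the acceptors, hiding real production. That is why pine samples are purged with nitrogen before comparison. Her membranes come from warm-grown spinach, and air-saturated buffer is adequate for spinach thylakoids. She should go ahead as planned, run a few repeats, and compare the drift-corrected early slopes as measures of activity.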